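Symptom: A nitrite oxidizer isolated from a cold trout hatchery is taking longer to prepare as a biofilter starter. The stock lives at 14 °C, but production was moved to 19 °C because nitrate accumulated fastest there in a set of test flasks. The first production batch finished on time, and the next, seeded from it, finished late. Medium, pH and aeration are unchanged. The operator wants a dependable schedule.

This pattern can arise when cold-adapted cells start quickly at a temperature they cannot tolerate over many generations. A single flask test misses the decline, which may continue beyond the second batch. The evidence comes from one ammonia oxidizer, so check your organism directly.

Run triplicates at 14, 17, 19 and 21 °C for at least three passages, keeping dilution and nitrate at transfer constant. Plot the exponential slope of ln(nitrate) versus time for each passage. Exclude temperatures that keep losing ground to 14 °C, and produce at the fastest stable one.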